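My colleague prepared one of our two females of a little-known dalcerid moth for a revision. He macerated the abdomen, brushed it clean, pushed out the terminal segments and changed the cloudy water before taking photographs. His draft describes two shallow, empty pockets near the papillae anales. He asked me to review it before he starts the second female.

Photograph the second female's terminalia dorsally and ventrally while they are still retracted, before brushing or flushing. Then extend them slowly, save each side's discharge separately, and repeat the photographs to check for loss. Compare any recovered setae with her own and with a male's deciduous ones. In mimallonids, similar pockets can hold setae apparently acquired from males, and extension can drive most of them out. The evidence is limited and may not carry over to dalcerids, but your first preparation shows only that the pockets were empty after handling.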